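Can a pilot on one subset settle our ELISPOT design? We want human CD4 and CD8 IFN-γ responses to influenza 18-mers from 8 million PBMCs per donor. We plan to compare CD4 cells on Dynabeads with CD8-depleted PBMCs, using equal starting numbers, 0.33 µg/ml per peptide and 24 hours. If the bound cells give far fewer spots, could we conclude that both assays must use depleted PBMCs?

Best answer: You would be letting one cell type speak for another. Capture changes a cell's company as well as coating it with beads, and cell types differ in how much they depend on that company. A failure in one may say little about the next.

Your pilot happens to use the subset that copes badly. The evidence is limited, but expect bead-bound CD4 cells to give around a third as many spots, possibly because they need accessory cells. Extending that to CD8 cells would commit you to two depletions, leaving eight wells per assay where you could have sixteen.

CD8 cells still attached to beads give about the same counts as CD4-depleted PBMCs, with no presenting cells added. They probably do the presenting themselves. So rock the entire sample with five to ten anti-CD8 beads per expected CD8 cell for 20 minutes at 4°C. Keep the washed bound cells for CD8 and the unbound cells for CD4, each in 1.6 ml, and plate 100 µl per well.

The dose doesn't transfer between subsets either. Keep 0.33 µg/ml for CD4 wells, where tenfold more appears to cut counts roughly threefold, but use 3.3 µg/ml for CD8 wells, whose responses can vanish at your pilot's dose. Make your pilot a comparison of bead-bound CD8 cells with CD4-depleted PBMCs, in known responders, at 3.3 µg/ml.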